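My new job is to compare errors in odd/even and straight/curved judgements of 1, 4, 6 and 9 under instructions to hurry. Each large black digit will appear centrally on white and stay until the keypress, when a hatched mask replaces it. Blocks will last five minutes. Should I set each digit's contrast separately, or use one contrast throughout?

My categories differ in an incidental way, since hatching resembles the straight digits, and such extras can leak into a score. Development speed probably does this in infected Arabidopsis, where healthy-looking families can carry the most fungus.

If the mask erased 1 and 4 more often, seeing nothing would hint at "straight", probably inflating shape accuracy over parity. But that needs trials on which the digit is hidden before the observer answers. Mine stays in plain view until the answer is given, so the mask arrives too late to supply any clue.

I'll use one contrast throughout, counterbalance task order, and compare error rates alongside response times as usual.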